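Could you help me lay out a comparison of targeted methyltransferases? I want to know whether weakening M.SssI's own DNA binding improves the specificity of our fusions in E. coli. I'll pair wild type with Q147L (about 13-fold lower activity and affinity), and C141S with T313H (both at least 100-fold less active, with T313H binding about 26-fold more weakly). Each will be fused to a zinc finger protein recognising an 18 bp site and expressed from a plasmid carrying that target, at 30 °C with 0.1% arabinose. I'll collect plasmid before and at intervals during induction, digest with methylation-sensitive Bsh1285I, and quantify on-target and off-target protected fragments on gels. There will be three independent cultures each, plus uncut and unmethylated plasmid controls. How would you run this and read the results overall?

The main thing to separate is weaker binding from slower catalysis. An active fusion can saturate its target and keep accumulating off-target methylation, so a slower one looks more specific at a fixed time even with no change in preference. Q147L lowers activity and affinity together, making that comparison ambiguous at any single endpoint. Your time course handles this, and C141S against T313H is the more informative pair, provided C141S retains binding and their activities prove reasonably similar.

I also considered whether the zinc finger could conceal a gain, by binding elsewhere or holding the enzyme poorly. An 18 bp site is unlikely to have close matches on a small plasmid, and every variant shares the same finger and geometry. Stray binding would have to drive most off-target methylation to erase a benefit from 26-fold weaker enzyme binding. That seems unlikely, and clear preferential protection of the target would argue against it.

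I'd run it as planned, sampling before induction, at roughly 0.5, 1, 2, 4 and 6 hours, and overnight for the weak variants. Correct band intensities for length, check for comparable fusion expression, and plot off-target against on-target protection for each variant, comparing them at matched on-target levels below saturation. If T313H lies below C141S, and Q147L below wild type, weaker binding improves specificity. If each pair follows one curve at different speeds, any apparent gain comes from lower activity. I'd expect activity to explain much of the endpoint difference, and would accept overlapping curves as a real negative for these fusions.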